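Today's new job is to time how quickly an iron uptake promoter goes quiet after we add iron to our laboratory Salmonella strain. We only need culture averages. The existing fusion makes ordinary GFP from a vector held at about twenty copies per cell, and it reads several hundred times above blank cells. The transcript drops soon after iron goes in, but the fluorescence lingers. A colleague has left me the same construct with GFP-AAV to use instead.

I will go ahead with the AAV construct, since twenty copies per cell should supply plenty of GFP. This degradation tag becomes risky when a reporter is reduced to one chromosomal copy, where it can leave cells dark despite strong transcription. For that design I would pick the gentler ASV, above all with mNeonGreen. Nothing here is being integrated, so the usual plasmid experience applies. That experience is not uniform across labs, so my first iron addition will include untagged and blank cells to verify that the signal is measurable and falls after the transcript does.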